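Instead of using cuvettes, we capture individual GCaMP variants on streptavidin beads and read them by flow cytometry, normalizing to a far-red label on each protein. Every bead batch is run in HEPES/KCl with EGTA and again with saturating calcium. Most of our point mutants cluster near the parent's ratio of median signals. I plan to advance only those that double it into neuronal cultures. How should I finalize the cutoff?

Run the beads again with 1 mM free Mg²⁺ in both solutions, and set the cutoff on those readings. Your far-red label corrects for protein loading, but a sensor on a bead still responds to the ions around it. Magnesium, which neurons contain at roughly 0.5–1 mM free, can boost calcium-free GCaMP emission severalfold with no change at saturation. The boost can differ greatly after one amino acid replacement, so the cluster you intend to reject may contain your best cellular sensor.

Split each batch, including the parent, four ways to cover zero and saturating calcium, each with and without magnesium. Calculate free concentrations with EGTA included, and hold pH near 7.2. Subtract blank-bead background, normalize for loading, and divide the saturated median by the calcium-free median. Advance variants whose ratio in magnesium exceeds the parent's by more than replicate scatter, provided they remain bright enough. Recheck those at 0.5 and 2 mM.

Support for this effect comes from a narrow family of sensors, so validate the shortlist in neurons with field stimulation and ionomycin.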